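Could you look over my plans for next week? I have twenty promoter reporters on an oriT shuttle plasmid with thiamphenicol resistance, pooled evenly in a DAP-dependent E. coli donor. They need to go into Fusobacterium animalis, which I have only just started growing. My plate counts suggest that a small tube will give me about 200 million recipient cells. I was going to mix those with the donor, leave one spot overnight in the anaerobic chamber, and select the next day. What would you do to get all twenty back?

Give the recipient 15 minutes in 12% (vol/vol) ethanol, wash it before it meets the donor, and grow far more cells. Untreated, you can expect just 10^-8 to 10^-7 transconjugants per recipient, so your tube would yield about 2 to 20.

For a 95% chance of recovering k constructs, you need around k × ln(20k) independent transconjugants. That is 120 for your pool, or 1.2 to 12 billion untreated recipients. Ethanol may give you about four times the efficiency, but regard that as a margin until you have confirmed it. I wouldn't substitute a 42°C shock, which has no established benefit in this organism.

Harvest the donor at about 9 hours and the recipient at about 6, and wash both free of antibiotics. After treating and rewashing the recipient, pellet the two together. Mate anaerobically at 37°C for 18 to 20 hours on Columbia agar with hemin, menadione and 300 µM DAP. Select on 5 µg/mL thiamphenicol without DAP, then genotype.

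Support for this dose extends to only one strain, so first compare treated and untreated halves of several cultures for survival and total colonies.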